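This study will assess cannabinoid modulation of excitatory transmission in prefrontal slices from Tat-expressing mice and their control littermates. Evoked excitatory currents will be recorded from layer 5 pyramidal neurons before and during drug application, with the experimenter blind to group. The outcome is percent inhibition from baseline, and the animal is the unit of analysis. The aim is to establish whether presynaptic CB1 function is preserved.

The customary test would be a WIN55,212-2 curve alone. However, in rat hippocampal cultures, at least one Tat variant leaves that curve unchanged while weakening 2-AG and THC responses. Results are mixed between labs and the pattern is not established in slices, so we will test it here. In both groups, we will add THC responses and full 2-AG curves, centered on the half-maximal concentration in control slices, because saturation could conceal a shift. We will compare 2-AG EC50 values and THC inhibition, and report CB1 as preserved only if all three agonists give normal responses.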